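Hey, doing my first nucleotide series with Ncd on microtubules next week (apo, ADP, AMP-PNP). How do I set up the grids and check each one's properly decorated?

Freeze all three from one batch of taxol microtubules, starting with AMP-PNP as your positive control. Use about 2 to 4 µM tubulin and 10 to 20 µM Ncd heads in BRB80 with 20 µM taxol. Desalt and spin the motor just beforehand, keeping only enough salt to hold it in solution.

Preincubate Ncd for about 15 minutes with 2 to 5 mM Mg-AMP-PNP, 2 mM Mg-ADP, or a few units per ml of apyrase for apo, since it purifies with ADP bound. Adsorb 3 µl of microtubules to a glow-discharged holey grid for a minute, wick, then apply motor twice for 30 to 60 seconds each. Blot and plunge from room temperature and full humidity, making three grids per state plus a bare control.

Check power spectra from individual microtubules. Ordered decoration gives a strong 80 Å layer line, while bare ones show mainly 40 Å. Look at a dozen or more, because Ncd binds cooperatively and full and bare microtubules can lie side by side. Then judge coverage from density outside the wall in quick 2D classes, against your bare and AMP-PNP grids. Wobbling heads also weaken the 80 Å line, so a weak line with substantial density suggests bound but mobile motor, especially if it co-pellets in that nucleotide and buffer.

Expect ADP to be sparse, as it's the weak-binding state. If density is low, try 30 to 50 µM motor and halve the PIPES, with no wash before blotting. A pelleting assay this week in all three conditions, including controls without microtubules, will tell you what concentrations you need.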